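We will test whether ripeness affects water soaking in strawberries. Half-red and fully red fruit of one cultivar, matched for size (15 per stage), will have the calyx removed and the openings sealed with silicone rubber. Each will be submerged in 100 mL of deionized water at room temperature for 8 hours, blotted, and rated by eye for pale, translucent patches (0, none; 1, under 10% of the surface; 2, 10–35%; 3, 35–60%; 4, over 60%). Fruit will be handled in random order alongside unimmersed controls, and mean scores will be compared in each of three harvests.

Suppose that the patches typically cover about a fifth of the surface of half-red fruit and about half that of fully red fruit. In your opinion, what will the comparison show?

The main question is whether a coarse visual scale can preserve the difference in area. A fruit of roughly 20 g has about 35 cm² of surface, so the patches would occupy about 7 cm² on half-red fruit and 18 cm² on fully red fruit. Coverage of 20% lies well inside score 2, and 50% lies well inside score 3. Judging irregular patches on a curved, partly pale surface might introduce errors of roughly 5 to 10 percentage points, which would move some fruit into neighbouring classes. Erasing the contrast would require a bias between stages approaching the 30-point gap, which is unlikely if each fruit is turned and inspected against the unimmersed controls. The unequal steps distort proportions but preserve the order.

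Another possibility is that something runs out or saturates during the 8 hours. Each fruit might absorb a few tenths of a gram to about a gram of water, against 100 g available. Even if 100 mg of sugars and acids leaked out, the bath would reach only about 5 mM, against several hundred millimolar in the juice, so the osmotic driving force would persist. Long immersion could hide a difference if both stages reached the top class, but typical coverage at both is below 60%. Only the worst affected ripe fruit would meet that ceiling, slightly compressing the gap.

The comparison should therefore show more water soaking in fully red fruit, with mean scores near 3 against about 2 for half-red fruit, and unimmersed controls near 0. Assuming a rough standard deviation of 0.7 among fruit, 15 per stage gives a standard error of about 0.26 for the difference, so the one-point gap should be evident in each harvest. The ratio of scores will understate the 2.5-fold difference in area, but the conclusion that riper fruit are more susceptible will be correct.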